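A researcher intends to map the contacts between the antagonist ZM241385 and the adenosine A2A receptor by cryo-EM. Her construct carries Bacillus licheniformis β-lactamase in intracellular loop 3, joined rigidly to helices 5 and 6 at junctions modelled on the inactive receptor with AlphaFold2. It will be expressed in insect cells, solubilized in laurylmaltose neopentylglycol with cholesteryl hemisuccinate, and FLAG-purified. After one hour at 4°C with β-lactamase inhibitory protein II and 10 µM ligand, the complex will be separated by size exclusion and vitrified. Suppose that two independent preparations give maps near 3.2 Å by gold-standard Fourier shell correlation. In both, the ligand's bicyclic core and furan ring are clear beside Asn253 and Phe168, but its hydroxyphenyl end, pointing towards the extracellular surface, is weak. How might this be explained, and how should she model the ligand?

Weak density confined to one end of a ligand suggests local movement. Low occupancy or loss during size exclusion would weaken the core too. Asn253 and Phe168 anchor that core, whereas the hydroxyphenyl group extends on a flexible ethylamine linker into the open vestibule.

The rigid fusion could bias helices 5 and 6, but it and the bound inhibitory protein lie on the cytoplasmic side and favour the inactive state that this antagonist prefers. Distortion sufficient to alter binding should disturb the core contacts, which are as expected. Comparing affinity with the unfused receptor would check this.

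Detergent and cholesteryl hemisuccinate mainly coat the membrane-facing surface, while the air-water interface and electron beam could blur exposed features. Such damage would need to single out this ring, which is unlikely if neighbouring loops remain clear.

The likeliest explanation is that the hydroxyphenyl group adopts several orientations. She should model the intact ligand, fit the core and furan confidently, and give the tail restrained geometry with higher refined B-factors, stating that its position is uncertain. She should assign no specific tail contacts and add alternative conformers only if local refinement and both maps support them.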